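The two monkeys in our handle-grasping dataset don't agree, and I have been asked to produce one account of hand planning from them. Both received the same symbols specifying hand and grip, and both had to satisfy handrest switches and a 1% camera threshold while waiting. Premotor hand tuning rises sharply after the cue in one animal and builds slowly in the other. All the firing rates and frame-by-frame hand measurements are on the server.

Most people would pool the neurons and put the difference down to strategy. But the fast monkey may simply stir its cued hand, too slightly to trip the camera, and the resulting commands or feedback would survive averaging.

I'll therefore ask whether each monkey's accepted trials betray the instruction through motion alone. That means referencing both hands before cue onset, running a cross-validated linear discriminant over cue and delay, and comparing accuracy with shuffled labels. Repeating this for grip will show how far any problem reaches. If only the fast monkey's motion predicts the hand, and the timing fits, I'll flag its early tuning as possibly movement-related and base planning claims on its partner. That would remain a correlation.

For the joint account, I can fit demixed principal components to each animal and to the pool, keep pooled components whose time courses match one in each animal at an absolute correlation of at least 0.6, and reconstruct activity from those. I'll try nearby cutoffs and report what was discarded. This also removes real individual differences and keeps shared artifacts, so the motion test comes first.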